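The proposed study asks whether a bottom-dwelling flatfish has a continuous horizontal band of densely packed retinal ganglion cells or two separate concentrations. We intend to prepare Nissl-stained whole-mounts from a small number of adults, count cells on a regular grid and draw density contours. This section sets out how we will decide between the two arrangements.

We will compare central with peripheral staining before counting, because unseen cells can make a false gap. In triggerfish, clinging vitreous probably weakens staining, so we will check for that here and treat faint areas as missing.

If pale gaps match remnants, vitreous will be our leading explanation. In a few fish, we will clear one retina especially thoroughly, prepare its partner normally, stain both together and count blind on one grid. Gaps persisting in clean, evenly stained mounts, despite finer sampling and careful cell identification, would change our minds. Only then will we propose two concentrations.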